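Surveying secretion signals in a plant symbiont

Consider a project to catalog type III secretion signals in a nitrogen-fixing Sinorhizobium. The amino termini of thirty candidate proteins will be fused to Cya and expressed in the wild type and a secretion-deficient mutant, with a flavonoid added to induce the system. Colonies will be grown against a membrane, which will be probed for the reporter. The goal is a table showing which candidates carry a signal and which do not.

Most people would begin by sorting the colonies into those with halos and those without, and copying that into the table. A halo that depends on the secretion apparatus is good evidence of a signal. A missing halo, however, can conceal one. In Shigella, most amino-terminal fusions of putative chlamydial Inc proteins that look negative as colonies are secreted in liquid. The benefit of a second assay has not been established in other hosts, so find out for this one before filling in any negatives.

1. Collect every fusion that gives no halo. Grow each in inducing liquid medium, in both the wild type and the mutant, under conditions in which a native substrate is secreted. Including all of them is the essential precaution.

2. Separate the cells from the supernatant. Concentrate the supernatant, starting with 25-fold relative to the pellet, and immunoblot both fractions for Cya.

3. Reprobe every sample for a cytoplasmic protein, which must remain with the cells, and for the native substrate, which must reach the wild-type supernatant. These exclude lysis and an idle apparatus, respectively.

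4. Set aside and repeat any construct that is not expressed, fails a control, or is also released by the mutant.

5. Read release in proportion to expression. A practical rule is to accept a distinct share of the fusion in the wild-type supernatant alone, and to reject a slight trace of an extremely abundant one.

6. Run borderline fusions again next to a known substrate and a cytosolic fusion expressed at a similar level. Accept apparatus-dependent release that clearly exceeds the cytosolic control. Reject the rest, provided the known substrate was secreted, and repeat if it was not.

List a candidate as carrying a signal if it passes either assay, and reserve "no signal detected" for those that are also negative in a properly controlled liquid test.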